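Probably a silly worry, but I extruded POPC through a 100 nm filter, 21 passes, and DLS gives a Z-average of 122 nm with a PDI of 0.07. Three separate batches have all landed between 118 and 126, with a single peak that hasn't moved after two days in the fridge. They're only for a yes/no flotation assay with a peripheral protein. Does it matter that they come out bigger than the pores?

No, it doesn't matter. Around 120 nm is normal for POPC through a 100 nm filter. Vesicles deform as they squeeze through the pores, and the Z-average is weighted by scattering intensity, which favours the larger ones. A PDI of 0.07 and a stable, reproducible peak mean you have good liposomes.

Go ahead with the flotation, running a sample of protein without liposomes alongside to show that it stays at the bottom on its own.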